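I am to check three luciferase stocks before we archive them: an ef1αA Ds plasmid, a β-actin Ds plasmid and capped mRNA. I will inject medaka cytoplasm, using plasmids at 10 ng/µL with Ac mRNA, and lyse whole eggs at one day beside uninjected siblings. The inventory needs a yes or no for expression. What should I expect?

DNA toxicity is the obvious worry, but 10 ng/µL is the normal working dose.

More interesting is that unlike constructs share one customary condition, which can shortchange whichever prefers another. Phage RNA polymerases that favour mild acidity look feeble in the standard alkaline buffer for this reason. Here, ef1αA gives about 3.5 times more when injected into yolk, while the others gain little or nothing, so my readings will indeed understate its potential.

But that misleads me only if I rank the stocks, seek maximum yield or lose a signal in the background. I need only a yes or no, and all three express readily from the cytoplasm. A larger signal would be the same yes.

I expect three positives if the stocks are sound. I will inject the cytoplasm as usual and pass each stock that clearly exceeds the uninjected eggs.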